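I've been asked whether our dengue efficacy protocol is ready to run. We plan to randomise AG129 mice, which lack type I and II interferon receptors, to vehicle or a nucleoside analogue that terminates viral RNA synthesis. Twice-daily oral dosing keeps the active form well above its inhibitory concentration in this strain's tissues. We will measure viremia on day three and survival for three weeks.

Underdosing is the obvious worry, but the tissue levels dispose of it.

What makes me pause is that we're judging a treatment in a stock with a built-in defect. Such defects can conceal real effects, as when an inbred fly control hatches so poorly that a harmful mutation looks innocent beside it. Here the danger would be a drug that works through the missing machinery. A host-directed antiviral, even an ER stress inducer, may need interferon signaling, and so fail misleadingly in these mice.

But that requires the drug to act through the host's response. Ours stops the viral polymerase directly, and chain termination needs no interferon receptor. AG129 is the usual model for such a compound, and a failure at this exposure would count against it. I'll approve the protocol as written, with its vehicle group and both endpoints.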